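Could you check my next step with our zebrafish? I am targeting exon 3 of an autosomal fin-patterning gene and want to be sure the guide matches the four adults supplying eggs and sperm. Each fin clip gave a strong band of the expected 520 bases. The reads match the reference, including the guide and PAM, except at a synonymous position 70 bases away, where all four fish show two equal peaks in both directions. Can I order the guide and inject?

Most people would align the traces, confirm the guide and PAM, and place the order. For your fish, that is the right course.

Such a reading goes wrong when a deletion removes a primer site from one chromosome. The other chromosome then supplies a flawless trace, and you need a copy-number measurement to discover that half the expected targets are missing. Your double peaks settle this. Each adult shows two alleles within the same amplicon that contains the guide site, so both chromosomes amplified and both match your guide. That conclusion covers the amplified region, which is what you asked about, and it needs no additional dosage test.

Finish your usual off-target check and order the guide. Spawn these four adults as two pairs, inject at the one-cell stage, and keep uninjected siblings from each clutch. After a day or two, amplify exon 3 from several embryos in each group to assess cutting, allowing for the synonymous variant when comparing traces. Raise the remaining injected fish and screen their progeny for transmitted frameshifts.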